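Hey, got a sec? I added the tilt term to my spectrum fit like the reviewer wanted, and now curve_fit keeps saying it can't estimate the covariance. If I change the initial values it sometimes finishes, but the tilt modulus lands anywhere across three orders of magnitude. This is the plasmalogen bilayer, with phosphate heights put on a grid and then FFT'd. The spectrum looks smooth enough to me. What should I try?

Your spectrum probably doesn't constrain the tilt term, and a linear plot will show that quickly. With area normalisation, S(q) = kT/(κq⁴) + kT/(κₜq²), so plot q⁴S against q². The intercept is kT/κ and the slope is kT/κₜ. Fit that by weighted linear regression, with errors from time blocks, up to about 1 nm⁻¹. It needs no starting guesses.

- If it is flat or slopes down, gridding may be hiding the tilt signal, since binning and interpolation damp high q. Change the grid spacing to check, or calculate Fourier sums directly from the phosphate positions and account for their sampling noise floor.

- If there are too few points to define a slope, your q window is too narrow. Extend it cautiously towards 1.5 nm⁻¹, watching for curvature from protrusions, or use a larger box.

- If it rises clearly and linearly, the trouble is numerical. Work in kT and nm, fix tension at zero for a tensionless run, and start near 25 kT and 12 kT/nm², or just keep the regression result.

If the slope still overlaps zero, get the modulus from lipid tilt fluctuations in the same trajectory. You can then show the reviewer κ with and without the tilt term, and explain that heights alone don't determine κₜ.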